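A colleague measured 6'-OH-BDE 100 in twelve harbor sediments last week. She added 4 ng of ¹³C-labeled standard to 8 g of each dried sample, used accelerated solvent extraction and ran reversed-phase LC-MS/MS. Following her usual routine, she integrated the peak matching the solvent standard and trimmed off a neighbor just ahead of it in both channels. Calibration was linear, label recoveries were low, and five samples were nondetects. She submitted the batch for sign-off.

The batch needs reprocessing, because the trimmed neighbor probably came from the analyte. Both isotopic forms of this congener transform into an earlier, unidentified OH-pentaBDE, more so after extraction than in solvent. Removing it cuts signal and apparent recovery by roughly the fraction transformed and may explain some nondetects.

She should confirm the offset by comparing an extracted matrix spike with a standard, then locate both peaks from the label in each run. Native peaks count only if they coelute with their labeled counterparts and show the confirmation transition. All five nondetects need checking at the product position, with product-only findings flagged.

For all injections, R becomes the summed native areas over the summed labeled areas. After refitting R against the standards' native/labeled concentration ratio, she can calculate ng/g as [(R − intercept)/slope] × 4/8.

Equal response of the two compounds remains unproven. She should compare product shares between channels and report summed-area label and native spike recoveries, since results could still be low by almost half.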